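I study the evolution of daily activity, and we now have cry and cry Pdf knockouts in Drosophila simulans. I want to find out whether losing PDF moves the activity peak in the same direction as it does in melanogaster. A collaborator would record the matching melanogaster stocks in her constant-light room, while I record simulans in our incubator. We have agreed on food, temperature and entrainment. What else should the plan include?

Agree on several light intensities too. In melanogaster, cry Pdf flies can appear delayed under dim light and advanced under bright light while cry controls scarcely shift, so different lamps could imitate a species difference. Whether simulans responds likewise is not established, and this design will check it.

With matching lamps, record every stock at roughly 30, 300 and 1,000 lux, using about 30 flies per group. Estimate peaks on day two, before rhythms weaken. Plot each species' circular mutant-minus-control difference against intensity, repeat the series, and compare those curves before naming any direction.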